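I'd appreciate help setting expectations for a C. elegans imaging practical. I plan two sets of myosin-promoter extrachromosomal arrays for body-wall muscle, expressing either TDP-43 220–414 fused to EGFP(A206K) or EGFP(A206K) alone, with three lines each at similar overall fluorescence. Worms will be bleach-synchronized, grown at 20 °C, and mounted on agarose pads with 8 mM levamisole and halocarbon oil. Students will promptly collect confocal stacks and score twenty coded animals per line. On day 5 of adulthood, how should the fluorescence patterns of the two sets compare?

Reading fluorescent foci as aggregation relies on a tag that stays soluble by itself and a tissue in which diffuse and concentrated signal can be told apart. The approach is familiar from young, cultured cells, so the question is whether ageing worm muscle meets those conditions.

The main concern is that overexpressed EGFP might condense on its own as protein quality control declines. To spoil your comparison, it would have to form bright foci in a substantial share of control cells. That is unlikely, because EGFP is a stable, highly soluble protein, A206K suppresses its weak dimerization, and fluorescent proteins alone normally remain diffuse in body-wall muscle at this age. Your tag-only lines at similar fluorescence would also reveal any such behaviour directly. By contrast, TDP-43 220–414 lacks the nuclear localization signal and carries a truncated RNA-recognition domain plus the aggregation-prone low-complexity region. Those properties belong to the fragment and should carry over to worms at 20 °C.

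The method also assumes that bright spots come from the reporter. Older worms have autofluorescent gut granules, but these lie inside the muscle quadrants and are readily separated in confocal stacks. Prompt imaging in levamisole under oil leaves little time for drying or oxygen shortage to create foci, and both sets receive the same treatment.

On day 5, expect the TDP-43 lines to show distinct, bright, mainly cytoplasmic inclusions, with a variable diffuse background. The EGFP-only lines should show smooth fluorescence through the cytoplasm and nuclei, perhaps with striations, and few or no inclusions. Tell students that arrays are mosaic, so some muscle cells will be dark and counts will vary between lines, and that a smoothly filled nucleus is not an inclusion. They can attribute the difference to the TDP-43 fragment, although still images will not show whether the inclusions are liquid or solid.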